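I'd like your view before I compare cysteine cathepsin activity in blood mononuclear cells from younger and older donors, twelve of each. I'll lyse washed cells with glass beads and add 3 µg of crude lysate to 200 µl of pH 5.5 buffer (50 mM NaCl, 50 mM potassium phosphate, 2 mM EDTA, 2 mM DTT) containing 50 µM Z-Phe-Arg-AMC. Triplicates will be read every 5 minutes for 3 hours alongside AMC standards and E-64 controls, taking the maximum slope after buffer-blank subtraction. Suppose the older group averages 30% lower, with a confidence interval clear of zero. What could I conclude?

Z-Phe-Arg-AMC is cleaved by several cysteine cathepsins, chiefly B and L, and pH 5.5 with DTT keeps them active. Bead lysis also lets them meet cytosolic cystatins, so the slope reflects whatever enzyme remains free in the well.

How much inhibition would survive your dilution? You have 15 µg of protein per ml. If cystatins make up roughly 0.01–0.1% of that, at about 11 kDa, they would be around 0.1–1 nM. That is only an estimate, but cathepsin B binds the cytosolic cystatins fairly weakly, with inhibition constants from a few to tens of nanomolar, so most of it should be free. Cathepsin L binds far more tightly and could remain substantially masked, even with substrate competing. I'd therefore expect a signal weighted towards B. Losing 30% of that through cystatins would take much more inhibitor than this estimate allows, so they are an unlikely explanation for your difference.

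Provided E-64 removes nearly all the signal, you could conclude that mononuclear cell lysates from the older donors have about 30% less cysteine cathepsin activity against this substrate per microgram of protein. Report the confidence interval with it, using the twelve donors per group as your replicates, since the true reduction could be appreciably smaller or larger. Taking the maximum slope is reasonable as long as it comes from a linear stretch of several readings.

That is a finding about extractable activity in the mixed cell population. It doesn't specify whether each cell has less active enzyme or the samples contain fewer cathepsin-rich monocytes, and it doesn't measure protein turnover inside living lysosomes. To explain the difference, I'd next look at monocyte proportions, CA-074 sensitivity and a blot for mature cathepsin B. The comparison you've planned is sound for establishing the difference itself.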